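A fat droplet in yeast has only so much surface. Anchoring one pathway enzyme there can raise production, yet anchoring a second, helpful by itself, can lower it again, probably through crowding. Any addition that needs an occupied resource may carry a cost, which shows up on comparison with the simpler strain.

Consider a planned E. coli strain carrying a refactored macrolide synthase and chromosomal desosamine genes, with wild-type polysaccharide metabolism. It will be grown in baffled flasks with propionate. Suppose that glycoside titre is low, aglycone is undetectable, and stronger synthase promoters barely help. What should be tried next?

Here too, an addition depends on something already in use, and may be left short. The contested resource is TDP-4-keto-6-deoxy-D-glucose, and desosamine's rivals are host enzymes, so relief means deleting native genes instead of adding fewer foreign ones. The analogy does not explain a further fact: sugar genes can depress total polyketide output without leaving aglycone behind. Its cause is unknown, but it makes the synthase look like the only thing worth improving.

Full conversion leaves open a gain of tenfold or more from sugar supply. Measure molar glycoside plus aglycone against the aglycone made by a matched strain without sugar genes. If most of the output is missing, inactivate rmlC, wecDE and vioAB, preserving the precursor-forming genes rmlA and rmlB. Then test extra sugar genes on a plasmid, and only afterwards return to the synthase, selecting each change on absolute glycoside titre in triplicate.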